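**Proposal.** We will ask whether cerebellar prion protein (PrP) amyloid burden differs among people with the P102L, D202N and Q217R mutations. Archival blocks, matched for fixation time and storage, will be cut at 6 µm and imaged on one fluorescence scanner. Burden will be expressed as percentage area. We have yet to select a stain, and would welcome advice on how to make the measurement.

**Review.** Uneven fixation is the usual objection to archival comparisons, but your matching deals with it. My concern is that one stain must report on three versions of a protein. Any probe depends on some local structure, and a version lacking that structure looks scarce however abundant it is. Influenza typing primers validated mainly on bird viruses can fail on pig swabs full of virus, probably because they fit the pig lineages poorly.

Your mutations may behave like those lineages, in which case a poorly stained variant would be ranked as having little amyloid. I can't say that any of your three will, but there is a close precedent. The oligothiophenes pFTAA and HS-84 label A117V plaques, yet can miss thioflavin S-positive cores in F198S cerebellum. They light the periphery instead, probably amyloid-β (Aβ), so the measured area could even rise.

Please add a pilot for each mutation. Stain consecutive sections with thioflavin S, your candidate dye, a mid-region PrP antibody and an Aβ antibody, with known dye-positive tissue in the run. Locate cores without reference to the candidate, and adopt it only if it reproduces those positive for both thioflavin and PrP. Otherwise use thioflavin S. Either way, check Aβ in every donor and remove Aβ rims from the masks.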